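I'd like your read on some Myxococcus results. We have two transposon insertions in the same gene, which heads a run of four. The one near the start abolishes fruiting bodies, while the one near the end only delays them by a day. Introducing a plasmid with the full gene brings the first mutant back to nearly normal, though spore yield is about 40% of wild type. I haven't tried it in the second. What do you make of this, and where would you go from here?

My best reading is that the first gene is needed for fruiting, and the late insertion leaves a partly functional protein. That mild mutant is your best evidence, provided both insertions are equally polar. Rescue alone doesn't exclude polarity, because a plasmid recombining downstream of the transposon can put a promoter and intact gene ahead of the other three. Most Myxococcus plasmids must integrate, and even replicating ones may recombine. The spore deficit could reflect reduced downstream expression or imperfect expression of the added copy, although spore counts are noisy enough that 40% needs confirming.

I would proceed in this order:

1. Check the rescued strain by junction PCR for integration and with chromosomal primers outside the cloned region for transposon loss. Retained resistance, matching clones and an empty-vector control cannot exclude recombination.
2. Measure downstream transcripts by RT-qPCR during development in the wild type, both mutants, and the rescued and empty-vector strains. If they stay off despite rescue, the first gene suffices, though supplying all four may improve yield. If they return, rescue implicates only the operon. Check transposon orientation too, since an outward-reading promoter can make two insertions behave differently.
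3. Put the plasmid and empty vector into both mutants and the wild type. Rescue of the delay with downstream expression unchanged points to a truncated protein, while no rescue suggests polarity or interference by the fragment. Fewer spores in the wild type with the gene would suggest a dosage problem.
4. Compare three independent cultures on one batch of CF or TPM agar, counting heat- and sonication-resistant spores at three and five days. The rescued strain may simply be late.
5. Make an in-frame deletion, confirm downstream expression, and complement it from the native promoter at Mx8 attB. This is the cleanest test, though some developmental promoters underperform there, so restoring the native locus is the fallback.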